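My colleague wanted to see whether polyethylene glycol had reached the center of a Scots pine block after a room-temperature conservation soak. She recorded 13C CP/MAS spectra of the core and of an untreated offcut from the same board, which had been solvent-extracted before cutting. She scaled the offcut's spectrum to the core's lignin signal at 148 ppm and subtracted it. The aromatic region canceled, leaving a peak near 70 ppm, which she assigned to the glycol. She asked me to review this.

Her subtraction is appropriate. Softwood templates cause trouble in hardwood S/G measurements, where their 153 ppm shoulder probably removes syringyl signal and can roughly halve the ratio, though reports vary and an HSQC check is advisable there. Here, sample and template come from the same pine board. Their guaiacyl lignin matches, shoulder included, and the glycol contributes nothing at 148 ppm to distort the scaling. Constrained peak fitting is unnecessary. She should confirm that the cellulose signal near 105 ppm also cancels, then report that the glycol reached the core.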